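Two materials can share a name without sharing their behaviour, because manufacture leaves differences that nobody has specified.

Kit-purified empty plasmid can slow tumour growth in mice even after passing an endotoxin assay. The same DNA, cleaned with detergent, does very little. A bacterial contaminant is probably responsible, although the sequence is easily blamed.

Commercial fucoidan, a seaweed carbohydrate, ranges from the real polymer to powders with none detectable. Even those can yield a plausible molecular weight. In each case, an inadequate check leads us to misplace the credit for a result.

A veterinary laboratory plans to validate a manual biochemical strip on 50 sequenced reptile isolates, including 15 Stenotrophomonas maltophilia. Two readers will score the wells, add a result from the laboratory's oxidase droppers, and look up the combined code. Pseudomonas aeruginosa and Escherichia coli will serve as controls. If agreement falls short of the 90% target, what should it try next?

Look for the material that is being taken on trust.

| Material | Reassurance | Effect attributed to |
|---|---|---|
| One plasmid preparation | Endotoxin assay | The sequence |
| One powder | Molecular weight | Fucoidan |
| One oxidase product | Two clear-cut controls | The strip |

The match is one of logic, with no shared chemistry implied. It suggests that the droppers could depress agreement and get a sound strip rejected.

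On MicroScan, a positive oxidase entry alone can turn S. maltophilia into another non-fermenter, and whether it reads positive can depend on the product, for unknown reasons. This strip's database may be less sensitive, so check before replacing it. Compare the droppers with another manufacturer's product on the controls and about ten confirmed S. maltophilia outside the validation set. Prefer the one that reads them negative but detects the positive control. Retest misidentified positives, retaining any that both products confirm, and look up the others again with only oxidase changed. If that step is at fault, the correct names should return.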